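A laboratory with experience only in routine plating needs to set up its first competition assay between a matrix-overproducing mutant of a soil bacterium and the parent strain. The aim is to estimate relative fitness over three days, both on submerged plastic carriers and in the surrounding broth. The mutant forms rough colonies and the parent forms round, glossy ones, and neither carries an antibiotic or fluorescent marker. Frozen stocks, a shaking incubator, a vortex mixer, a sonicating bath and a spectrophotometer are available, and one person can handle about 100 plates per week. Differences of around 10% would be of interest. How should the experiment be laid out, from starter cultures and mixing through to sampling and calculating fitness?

Run eight independent competitions, scoring by morphology if it proves stable. Matrix is costly, so glossy suppressors may spread even overnight and be miscounted as parent. First, run three-day monocultures, plating starters, broth and carriers. If the mutant yields over a few percent glossy colonies, mark one strain before competing. Also confirm that vortexing with glass beads plus about five minutes of sonication disperses clumps without killing cells.

Grow separate overnight starters from fresh colonies for each replicate, disperse, and mix 1:1 using OD calibrated against CFU, since matrix distorts readings. Dilute 1:100 into 5 mL broth with one carrier and shake gently.

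Plate each mixture initially. At 72 hours, disperse and plate broth and gently rinsed carriers separately. Three dilutions per sample uses 72 plates, leaving spares for mutant starters, mutant-only controls and duplicates. Aim for 200 to 300 colonies per sample.

Calculate the daily selection rate as ln(final mutant:parent ratio / initial ratio)/3, with 95% confidence intervals across replicates. Broth relative fitness is ln(mutant fold increase)/ln(parent fold increase). Resolving 10% may take two or three runs.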